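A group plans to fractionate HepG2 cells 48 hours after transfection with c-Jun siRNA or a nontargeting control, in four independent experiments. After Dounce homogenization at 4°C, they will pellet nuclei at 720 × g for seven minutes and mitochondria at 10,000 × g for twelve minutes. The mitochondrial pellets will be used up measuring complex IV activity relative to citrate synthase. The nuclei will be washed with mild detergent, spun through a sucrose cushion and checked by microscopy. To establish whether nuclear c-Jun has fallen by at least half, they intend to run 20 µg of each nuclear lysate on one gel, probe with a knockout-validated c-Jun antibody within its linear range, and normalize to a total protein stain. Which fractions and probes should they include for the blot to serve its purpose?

The claim this blot has to support is narrow: nuclei from knockdown cells contain at most half as much c-Jun, per unit of protein, as nuclei from control cells. An extra fraction or probe is useful to me only if it could change that comparison.

A 720 × g pellet contains unbroken cells and adhering cytoplasm as well as nuclei. If the knockdown pellets were dirtier, foreign protein would take up more of the 20 µg and make c-Jun look scarce. But to mimic a halving, the extra contamination would have to supply about half the protein in the lane. That is implausible across four experiments in which nuclei are washed with detergent, passed through sucrose and inspected. Tubulin or a mitochondrial marker would add little.

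Could c-Jun leak out during those washes? Some might, but it is a DNA-binding protein, the detergent is mild, and both samples are handled alike, so a proportional loss cancels in the ratio. A cytosolic lane would help distinguish depletion from relocation, yet either would lower nuclear c-Jun, which is all they are asking. Cells that escaped transfection will contribute nuclei too, and rightly so, because they also contribute mitochondria to the enzyme assay.

I see little room for the measurement itself to mislead. Knockout validation identifies the band, working in the linear range makes half the signal mean half the protein, and a single gel avoids comparisons between transfers. The total protein stain corrects for loading without assuming that one protein, such as lamin B, stays constant. As for the mitochondrial pellets, diverting some to the gel would take material from the activity measurements while telling me nothing about the size of the nuclear decrease.

I would run just the eight nuclear lysates, probe for c-Jun and normalize to total protein, as they intend. A decrease close to 50% may be hard to place on either side of the cutoff with four pairs, but I am confident that this is the right blot.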